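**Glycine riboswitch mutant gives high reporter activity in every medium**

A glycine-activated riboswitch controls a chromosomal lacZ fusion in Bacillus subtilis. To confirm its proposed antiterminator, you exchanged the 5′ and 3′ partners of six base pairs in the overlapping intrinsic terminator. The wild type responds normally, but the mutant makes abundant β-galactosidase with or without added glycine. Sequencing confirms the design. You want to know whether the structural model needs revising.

Most people first run a folding program, find that the terminator still looks stable, and start doubting the model. That check cannot settle the matter. Flipped pairs can impair termination even though pairing, GC content and the U-tract are unchanged. As few as four at the loop end can turn an intended off mutant on, so your six may have broken both structures.

Rebuild the test as follows.

1. Mark the terminator pairs whose 5′ bases also belong to the antiterminator.
2. Flip one, then two, then three and so on, starting from the loop end of that segment. Make a second series from its other end. Skip no steps, because the useful range may be only two or three flips.
3. For the wild type and every mutant, including your present one, make a fusion lacking the aptamer and the antiterminator's upstream strand. These controls matter most, since each shows whether a terminator works without a competitor. Disrupting the U-tract cannot tell you that.
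4. Assay the full switches with and without added glycine, alongside the shortened fusions.
5. Calculate readthrough as (F − B)/(C − B), where F is the shortened fusion's activity, B is that of cells without lacZ, and C is that of a matched fusion with no terminator.
6. Keep mutants whose readthrough is close to wild type, considering replicate scatter and the size of the glycine response.

A mutant that stays low in both media and terminates normally supports the model. A high mutant with a leaky terminator says nothing against it. A high mutant with a sound terminator suggests an unintended fold involving upstream RNA. Rely on the smallest locked-off mutants, and check that both series agree.

The flip counts rest on evidence from one terminator, so let your controls set the limit. If nothing locks off before leakage begins, mutate the antiterminator's upstream strand where the aptamer allows.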